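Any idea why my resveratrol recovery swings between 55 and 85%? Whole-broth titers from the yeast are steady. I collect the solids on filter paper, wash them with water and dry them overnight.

Most likely a variable share is leaving in the filtrate and washes, either dissolved or as fines that pass through the paper. Resveratrol dissolves at only a few tens of mg/L in water, but residual ethanol, warmth and alkaline pH all raise that, and the loss matters most at modest titers. Chill the broth overnight at 4 °C and pH 5 to 6, refilter the first cloudy runnings, and wash with two small, measured portions of ice-cold water.

Next comes product left on the vessel walls, in the foam line or in the paper, which an ethanol rinse will recover. If you calculate recovery by weight, varying amounts of yeast and moisture could also cause the swing, so dry to constant weight and assay by HPLC. Use vacuum at about 40 °C in the dark, since light converts the trans isomer to cis.

One mass balance should separate these. Assay the broth, filtrate, wash, dried cake and an ethanol rinse of the vessel and paper. Measure the filtrate both after a hard spin and after mixing an unspun sample with ethanol, as the difference is your fines. Centrifuge future batches if those dominate.

If the loss is mostly dissolved and chilling doesn't cure it, extract the whole broth two or three times with an equal volume of ethyl acetate.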